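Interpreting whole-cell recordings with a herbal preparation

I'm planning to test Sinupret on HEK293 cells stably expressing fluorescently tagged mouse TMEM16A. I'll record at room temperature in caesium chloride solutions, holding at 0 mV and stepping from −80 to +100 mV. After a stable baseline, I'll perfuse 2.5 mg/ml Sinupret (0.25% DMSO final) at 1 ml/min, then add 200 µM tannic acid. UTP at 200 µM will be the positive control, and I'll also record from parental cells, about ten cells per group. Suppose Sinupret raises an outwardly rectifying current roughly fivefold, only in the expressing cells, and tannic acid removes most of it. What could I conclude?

Once you break in, the cell's cytoplasm starts exchanging with the pipette solution, so its calcium and volume can drift while it waits. Could that mimic a response? It would have to produce a fivefold rise after a stable baseline, timed to Sinupret's arrival. TMEM16A more often runs down, and swelling-activated currents should also appear in parental cells, so this is unlikely.

Next the cell meets flowing extract and 0.25% DMSO. The solvent adds roughly 35 mOsm, favouring slight shrinkage, and is an unlikely source of such a large current. A vehicle perfusion would confirm that cheaply. Caesium suppresses potassium currents, and holding near the chloride reversal potential limits chloride shifts between steps.

Finally it meets tannic acid, which is not very selective. That would matter if block were your only evidence, but the parental comparison and outward rectification independently point to TMEM16A.

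You could reasonably conclude that Sinupret increases TMEM16A-mediated chloride current in these cells. The experiment leaves open whether it acts on the channel directly or raises calcium, as UTP does. Repeating it with calcium clamped at a submaximal level by BAPTA would help distinguish those routes, while a claim about airway secretion would need epithelial recordings.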